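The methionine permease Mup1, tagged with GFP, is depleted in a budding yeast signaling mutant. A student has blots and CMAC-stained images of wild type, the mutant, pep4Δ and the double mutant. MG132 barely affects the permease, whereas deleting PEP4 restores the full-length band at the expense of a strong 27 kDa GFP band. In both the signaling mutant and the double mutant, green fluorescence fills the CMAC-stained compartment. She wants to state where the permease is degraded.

Begin with what sets band intensity. At steady state, abundance equals synthesis rate divided by the rate constant for loss. Deleting PEP4 can reduce loss by preventing digestion after the protein reaches the vacuole. It could also act indirectly, perhaps by altering the nutrient signals that mark a protein for destruction. That possibility matters when a rescued protein stays in the cytoplasm and shows no trace of delivery.

The direct route makes specific predictions. With proteases present, arriving fusion is digested down to its resistant GFP, leaving a fluorescent lumen and a band near 27 kDa. With proteases missing, fusion still arrives but remains intact. The ratio free GFP / (free GFP + full-length fusion) therefore falls while the vacuole stays green.

Here the fluorescence fills the CMAC-stained vacuole in both strains, and full-length permease replaces free GFP when Pep4 is removed. This is membrane cargo that has visibly arrived and is being preserved at its destination.

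The ordinary reading holds. She can quantify her existing blots and write that Mup1 is degraded in the vacuole in the mutant.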